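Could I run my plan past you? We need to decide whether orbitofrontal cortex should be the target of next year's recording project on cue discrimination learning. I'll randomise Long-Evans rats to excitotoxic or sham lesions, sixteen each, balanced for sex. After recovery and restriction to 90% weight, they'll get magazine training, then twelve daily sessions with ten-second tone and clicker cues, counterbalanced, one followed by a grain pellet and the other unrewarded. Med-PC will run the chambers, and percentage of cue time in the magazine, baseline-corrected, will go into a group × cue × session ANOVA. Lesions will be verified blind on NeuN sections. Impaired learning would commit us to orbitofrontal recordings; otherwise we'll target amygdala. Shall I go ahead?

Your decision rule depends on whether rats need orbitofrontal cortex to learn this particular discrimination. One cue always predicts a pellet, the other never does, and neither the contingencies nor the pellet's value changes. Any deficit on so simple a task may be modest, but this is the learning you want to record, so it is reasonable to test it. How faithfully, then, would your score report it?

Time in the magazine depends on when a rat arrives, how often it returns and how long it stays. In a ten-second cue, one sustained visit might fill most of the period, whereas four eager pokes might fill two seconds. Both rats could ignore the unrewarded cue entirely, yet the second would appear to have learned far less. If orbitofrontal damage alters persistence or activity, it could produce your group × cue interaction without touching learning. Equally, longer visits could offset less reliable approach and hide an impairment. Randomisation cannot balance an effect of the lesion itself, and baseline correction cannot remove one that appears only during the cue.

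I would go ahead only with a broader readout. Extract entries, time and reversed latency (ten seconds minus first-entry latency) for each trial, and report all three. Standardise them within each rat, pooling cues and sessions, and use that rat's first principal component, oriented towards approach, in the deciding ANOVA. A deficit that persists there supports orbitofrontal recordings much better than one in time alone.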